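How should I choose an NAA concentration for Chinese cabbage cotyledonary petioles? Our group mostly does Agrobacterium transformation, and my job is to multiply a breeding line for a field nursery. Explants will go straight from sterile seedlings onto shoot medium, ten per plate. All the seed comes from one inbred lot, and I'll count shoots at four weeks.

Genetic variation often muddies hormone trials, but a single inbred lot keeps that small. Your job does resemble one in which a recipe is tuned on tissue in one condition and used on tissue in another, where its needs may differ. In transformation, infection suppresses regeneration and raises the NAA optimum. There you would tune on inoculated explants and germinate the donors on 50 µM tenoxicam, which probably lowers defences ahead of infection.

All of that depends on bacteria reaching the tissue, and yours goes directly from seedling to shoot medium. Your test explants will match your production explants.

So germinate on ordinary medium, hold cytokinin constant, and run a replicated NAA series around your usual concentration on uninfected petioles. Use the level that gives most healthy shoots per explant.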